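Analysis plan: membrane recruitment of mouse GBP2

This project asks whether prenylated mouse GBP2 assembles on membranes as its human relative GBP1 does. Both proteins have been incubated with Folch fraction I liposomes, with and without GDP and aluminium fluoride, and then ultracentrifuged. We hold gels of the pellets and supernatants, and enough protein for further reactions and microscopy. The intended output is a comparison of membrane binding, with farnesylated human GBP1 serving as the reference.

The reference condition must change before the proteins are compared. On Folch fraction I, activated human GBP1 mainly forms soluble discs and stacks, hiding its farnesyl groups inside them and leaving the vesicles largely bare. These polymers sediment without lipid, so the existing gels will not be scored as binding.

**Lipids.** Brain polar lipid extract will provide the positive reference. Both proteins will also be tested on plain Folch and on Folch with 25% cholesterol, which supports human GBP1 binding. We will not rely on extra negative charge, since neither 10% phosphatidylserine nor 10% PI(4,5)P2 rescues the human protein.

**Reactions.** Each will contain 10 µM protein and 0.5 mg/ml of 100 nm liposomes in buffer with magnesium. Activation will use 200 µM GDP, 300 µM AlCl3 and 10 mM NaF for 10–15 minutes at room temperature. GTP is excluded because assembly with it is transient.

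**Primary outcome.** We will measure FRET from Alexa Fluor 488 near each C-terminus to 0.5% rhodamine-PE in the bilayer. Using 495 nm excitation and correcting for direct acceptor excitation, we will report the change in I590/(I590 + I520) upon activation. Wherever it rises, protein will be titrated to a plateau for that lipid mixture.

**Imaging.** Reactions and liposome-free controls will be diluted tenfold and negatively stained. Vesicle edges and intervening spaces will both be surveyed. For human GBP1, a fringe of about 28 nm marks a coat, while 59 nm discs and stacks with 8 nm spacing mark free polymers. These cryo-EM sizes are only guides in stain.

**Interpretation.** A coat will be reported only when FRET and images agree. Support for the human lipid preference is limited and varies between laboratories, so we will verify it with our batches. No preference will be assumed for mouse GBP2.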